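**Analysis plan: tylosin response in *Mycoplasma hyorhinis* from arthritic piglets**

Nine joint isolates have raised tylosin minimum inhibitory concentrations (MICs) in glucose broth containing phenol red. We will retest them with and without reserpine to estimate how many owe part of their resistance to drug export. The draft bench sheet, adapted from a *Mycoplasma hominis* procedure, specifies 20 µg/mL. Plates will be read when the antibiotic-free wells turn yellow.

A quick tally of falling MICs could count isolates that reserpine had merely slowed, because delayed acid production reads as antibiotic inhibition. Tolerance differs among mycoplasmas. In *M. hyopneumoniae*, 20 µg/mL suppresses growth by itself, whereas 5 µg/mL can leave growth intact and still expose large MIC shifts. That knowledge has a narrow base and may not transfer to *M. hyorhinis*, so we will establish our own dose.

1. Each isolate, at about 10⁶ CFU/mL, will receive 0, 5, 10 or 20 µg/mL reserpine with equal solvent and no tylosin.
2. We will adopt the highest dose that turns yellow together with the control. Late turning is failure, and failure at 5 µg/mL will prompt a lower series.
3. Colony counts every 24 hours for 96 hours must confirm unchanged growth in a susceptible strain and representative resistant isolates.
4. Paired MIC plates will carry reserpine-only and solvent-only wells for every isolate.

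We will count an isolate as showing probable efflux when its untreated MIC divided by its reserpine MIC is repeatedly four or more. Unshifted isolates remain unresolved, since pump blockade may be incomplete.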